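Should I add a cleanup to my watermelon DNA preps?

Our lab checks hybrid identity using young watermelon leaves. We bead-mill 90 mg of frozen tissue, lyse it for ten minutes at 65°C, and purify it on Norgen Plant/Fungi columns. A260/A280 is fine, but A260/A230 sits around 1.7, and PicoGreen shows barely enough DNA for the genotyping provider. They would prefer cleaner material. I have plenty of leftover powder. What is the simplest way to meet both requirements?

Re-extract some powder with the lysis done at room temperature. An extra cleanup loses DNA you cannot spare, whereas dropping the heat may improve both quantity and purity. Norgen's lysis buffer uses CTAB, and the suspected problem is that hot lysis brings out more polysaccharides, which then hamper DNA capture on the column.

Keep your usual 500 µL of Lysis Buffer L and 1 µL of RNase A. After a 20-second vortex, stand the tubes at roughly 25°C for ten minutes and invert them a couple of times. Do not chill them during lysis, since CTAB can come out of solution. Everything afterward, including the ice step, stays the same.

For watermelon, a reasonable expectation is about 50% more DNA and an A260/A230 a few tenths higher. This has not been widely replicated, so run equal masses from about ten powders at both temperatures. If the heated portions are lower in both PicoGreen yield and A260/A230, suspect co-extracted contaminants and switch. Do not assume the same benefit for Arabidopsis, grasses or kits that use SDS.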